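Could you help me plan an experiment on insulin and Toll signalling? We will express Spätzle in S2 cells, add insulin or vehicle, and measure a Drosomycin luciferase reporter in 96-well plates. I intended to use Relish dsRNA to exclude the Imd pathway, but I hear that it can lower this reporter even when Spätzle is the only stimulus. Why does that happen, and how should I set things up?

The mechanism is not known. The effect itself is real in one or more S2 stocks, and there it does not come from upstream Imd signalling, because Imd knockdown leaves the response intact. Relish could relay the Spätzle signal, support the reporter's basal activity, or keep Toll components expressed, but these are only possibilities. Whatever the cause, losing an insulin effect after Relish knockdown would not show that insulin acts through Imd.

Findings vary from lab to lab, so begin with a pilot without insulin.

1. Use 1.2×10^5 cells and 0.4 μg dsRNA per well at 26°C. Prepare triplicates for GFP, Imd, MyD88 and Relish, each with and without Spätzle.
2. Deliver the dsRNA at the same time as the reporter, normaliser and Spätzle or empty plasmids, and measure at 48 h.
3. Include Spätzle-free wells carrying an Attacin A reporter, and give them heat-killed E. coli for the last 4 h. Suppression by the Imd and Relish dsRNAs shows that both reagents work.
4. Check against GFP that Drosomycin induction is lost with MyD88 dsRNA and retained with Imd dsRNA.
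5. Then look at the normalised signal in the Spätzle wells given Relish dsRNA. If it is below GFP, Relish is unsuitable as a negative control. If it is unchanged, you may keep it as an additional one.

For the main experiment, cross insulin or vehicle with Spätzle or empty vector under each control dsRNA. Inspect the raw normaliser values too, since insulin can affect cell growth. Compare the insulin effect in the Imd wells with that in the GFP wells to learn whether it needs Imd.

Build the insulin plates around GFP as the reference, Imd as the negative control and MyD88 as the blocking control.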